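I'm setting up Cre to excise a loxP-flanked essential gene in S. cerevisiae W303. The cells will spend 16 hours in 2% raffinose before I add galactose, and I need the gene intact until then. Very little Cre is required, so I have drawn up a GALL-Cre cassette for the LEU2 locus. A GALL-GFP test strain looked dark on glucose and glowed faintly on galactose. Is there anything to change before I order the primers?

The usual move is to pick a weak promoter and check it on glucose, but Mig1 repression there conceals leak that appears in raffinose. Despite roughly 50-fold lower induced output, GALL leaks more in raffinose than GAL1, probably because truncation splits the Gal4 site pair that full Gal80 repression requires.

Order primers for single-copy, full-length GAL1 instead. Compare both promoters in raffinose using stable, single-copy GFP, calculating leak as uninduced signal over fully induced GAL1 signal, each minus medium-matched autofluorescence. Fluorescence can miss rare excisions, so also score those after your 16 hours.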